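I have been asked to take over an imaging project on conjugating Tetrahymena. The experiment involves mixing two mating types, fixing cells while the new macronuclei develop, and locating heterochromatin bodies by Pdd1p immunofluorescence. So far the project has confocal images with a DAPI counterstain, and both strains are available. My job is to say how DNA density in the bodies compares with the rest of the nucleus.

A quick measurement would have me reporting that the bodies are short of DNA, or have already destroyed it, when they probably concentrate it. They are faint in DAPI but stain strongly with an antibody against DNA, and FISH finds germline-limited sequences accumulating there.

My most important decision is therefore the label. I need an antibody that binds double-stranded DNA without sequence preference. Swapping in an intercalator is tempting, but I cannot assume that DAPI's AT preference explains the discrepancy. With the cause unknown, any dye must first agree with the antibody.

I will run a short time course around 12–14 hours after mixing and pick cells with separate Pdd1p foci, before they largely disappear at 15–18 hours. My two primary antibodies must come from different hosts, and DAPI stays in for orientation and comparison. I will vary permeabilization and antibody dilution until contrast levels off, watching for rim-only staining that could signal limited access.

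Only Pdd1p will determine my body outlines, one confocal section at a time. A DAPI threshold could cut the bodies out of my nuclear mask, so I must fill its holes. On matching regions, I will calculate R = (mean body intensity − background) / (mean nucleoplasm intensity − background) for each DNA label. I anticipate an antibody value over 1 and a DAPI value under 1, and both belong in my report.

I need three control slides. DNase should erase the antibody staining, RNase should spare it, and omitting anti-DNA should reveal any bleed-through or cross-reaction from Pdd1p staining. Separately, I will hybridize a FISH probe to a repeated eliminated element and then stain Pdd1p. That tests whether the element is there, leaving total DNA and excision unresolved.

The evidence is qualitative and the procedure unvalidated. Since antibody binding also reflects accessibility and conformation, I will claim relative staining only.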